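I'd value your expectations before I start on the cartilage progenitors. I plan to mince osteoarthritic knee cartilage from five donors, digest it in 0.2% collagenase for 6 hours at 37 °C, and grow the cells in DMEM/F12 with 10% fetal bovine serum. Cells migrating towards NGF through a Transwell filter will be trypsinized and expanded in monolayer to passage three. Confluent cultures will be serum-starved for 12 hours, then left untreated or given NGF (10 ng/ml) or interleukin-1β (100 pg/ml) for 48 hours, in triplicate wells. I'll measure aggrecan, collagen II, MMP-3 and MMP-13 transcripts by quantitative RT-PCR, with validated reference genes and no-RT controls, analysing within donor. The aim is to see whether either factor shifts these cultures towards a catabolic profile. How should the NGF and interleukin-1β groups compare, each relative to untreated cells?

I start by asking what the untreated wells cancel. They share the donor, expansion and starvation, so they account for baseline drift. They cannot correct for a lost ability to respond, and that need not affect the two factors equally.

Interleukin-1 responsiveness generally survives monolayer culture, and 100 pg/ml is modest but usually active. NGF needs TrkA or CD271, and CD271 commonly falls steeply when mesenchymal progenitors are expanded in serum. Selecting cells by migration suggests that some responded then, but it also collects spontaneous migrants and does not fix the phenotype through three passages. Losing most receptor-positive cells would flatten a bulk transcript response, and I think that is quite plausible here. Twelve hours without serum is unlikely to reverse it.

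I also wonder about the baseline for matrix genes. Collagen II, and to a lesser extent aggrecan, will already be low in these cultures, so further suppression may be hard to measure. That should not hide MMP induction.

I therefore expect interleukin-1β to raise MMP-3 and MMP-13 clearly, with smaller or less consistent falls in aggrecan and collagen II, while NGF will probably stay close to untreated. I would not read that as evidence that NGF has no catabolic effect in cartilage. I would compare CD271 and TrkA in fresh and passage-three cells, check ERK phosphorylation after about 5 to 15 minutes of NGF, and include fresh cells or explants from the same donors.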